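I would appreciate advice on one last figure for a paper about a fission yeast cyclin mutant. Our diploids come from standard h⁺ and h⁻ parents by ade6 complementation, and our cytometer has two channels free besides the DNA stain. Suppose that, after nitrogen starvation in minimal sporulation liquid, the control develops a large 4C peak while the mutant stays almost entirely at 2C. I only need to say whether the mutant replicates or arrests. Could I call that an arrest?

Not from that histogram alone, because cells that never entered meiosis can also sit at 2C. Even wild-type ade6 diploids can include cells that fail to express both mating types or that mate, probably through mat1 instability. You can still answer your question in this background.

1. Starve several fresh, independent wild-type isolates for 24 hours and score about 200 cells each. Inspect the mutant too. If nearly all control cells sporulate without mating, keep the strains.
2. If the cultures are mixed, or mutant entry is doubtful, add fluorescent map3 and mam1 promoter reporters, which mark P and M expression.
3. Exclude clumps, then compare profiles with and without gating for small, double-positive cells. This discards cells, so collect extra.
4. Locate 2C with starved mei3Δ diploids and 4C with starved mei4Δ diploids, and confirm meiosis by microscopy.

If the block proves partial, rebuild with nonswitching H1Δ17 parents and select for a different antibiotic marker linked to each mat1 allele. If gated mutant cells stay at 2C while gated controls reach 4C, report an arrest before replication.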